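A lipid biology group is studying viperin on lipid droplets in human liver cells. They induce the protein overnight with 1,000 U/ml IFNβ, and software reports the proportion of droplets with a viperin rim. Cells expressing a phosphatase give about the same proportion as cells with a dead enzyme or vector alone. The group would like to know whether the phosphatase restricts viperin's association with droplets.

Every rim draws on a pool of protein whose size is set by the interferon. Call that pool P, and suppose the phosphatase can keep a limited amount C off the droplets. Even if rim brightness is simply proportional to what remains, the fractional loss is only C/P. An enzyme that halves loading when P = 2C removes just 1% when P = 100C. Sensitivity is therefore greatest at the smallest pool that can be measured well.

The software adds a second obstacle by asking only whether brightness exceeds a cutoff. Any rim that starts above twice the cutoff can be halved without affecting the output. We consequently need both gentle induction and a continuous measurement.

Begin by mapping viperin abundance and rim brightness in vector cells, using no IFNβ and threefold dilutions from 1,000 U/ml until the signal disappears. Choose the lowest concentration with trustworthy rims, a few where brightness is climbing, and the customary one.

At each, compare active enzyme, dead enzyme and vector. The argument assumes equal P, so check total viperin, especially as a phosphatase could alter interferon signalling itself.

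Outline droplets with a neutral lipid dye so that poorly coated ones are included. Start with 20–40 per condition per experiment, spread over several cells. Hold exposure fixed below saturation, subtract background, and present the intensity distributions alongside the rim counts.

For every concentration and experiment, the estimated loss is 1 − (active mean / control mean). Obtain confidence intervals from independent experiments. Examine viperin phosphorylation directly as well, and include a known partial inhibitor if one exists.

A loss that depends on enzyme activity and dwindles with more IFNβ points to masking, whereas no loss over the whole responsive range is a sound negative. The fixed capacity C is an assumption, and experimental support is sparse and from another system, so only the group's own dilution series can show whether droplets behave this way.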